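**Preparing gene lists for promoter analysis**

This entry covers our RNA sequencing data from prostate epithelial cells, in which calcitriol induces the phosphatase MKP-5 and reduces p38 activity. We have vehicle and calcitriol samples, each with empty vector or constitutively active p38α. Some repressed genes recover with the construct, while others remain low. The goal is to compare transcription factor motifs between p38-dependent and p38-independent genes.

1. Label the unrecovered genes "not restored by p38α." Other p38 isoforms may remain inhibited, and calling their targets independent would contaminate the motif comparison.
2. Establish which isoforms are expressed and inhibited, because these are your candidates.
3. Deplete each candidate individually, verify that its relatives are spared, and measure both gene sets. This is the decisive step, because it reveals genes maintained by a different isoform. Combine knockdowns if none acts alone, since isoforms can be redundant.
4. Silence the vitamin D receptor and MKP-5 in turn during treatment. Weaker repression places a gene downstream, although MKP-5 also targets JNK.
5. Block the family without calcitriol, preferably with two unrelated inhibitors, to see whether repression is reproduced. Verify coverage, because SB203580 spares p38γ and p38δ.
6. Classify genes as probably p38-dependent when steps 3 through 5 agree, and test mediation by rescuing with the implicated isoform.
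7. Build the independent list from genes unaffected by verified family-wide inhibition. Exclude unresolved genes, which would blur the comparison, and run the motif search.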